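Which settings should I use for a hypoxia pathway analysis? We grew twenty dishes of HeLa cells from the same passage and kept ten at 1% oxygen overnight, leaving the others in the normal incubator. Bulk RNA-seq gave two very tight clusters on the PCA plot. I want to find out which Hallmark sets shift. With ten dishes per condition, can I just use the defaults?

Check first. Near-identical dishes give abundant, changed genes extreme signal-to-noise scores that vanish when labels are shuffled, so default GSEA can report false enrichment despite ample replication. Estimate dispersion with edgeR, treating about 0.01 or less as a warning. Then boxplot (mean difference)/(sum of standard deviations) from normalized counts, in 1,000-gene bins ordered by abundance. If the spread keeps growing past a few tens of reads, use preranked GSEA on all expressed genes, with signed scores, classic weighting and gene-set permutation. Confirm important hits with camera, because correlated genes inflate preranked significance.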